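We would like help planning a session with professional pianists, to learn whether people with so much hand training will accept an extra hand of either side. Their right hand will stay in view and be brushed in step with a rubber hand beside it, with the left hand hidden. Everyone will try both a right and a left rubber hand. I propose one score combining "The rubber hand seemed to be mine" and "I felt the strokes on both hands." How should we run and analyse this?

Your second statement is about touch, and your comparison changes the side of the rubber hand. In healthy adults not selected for musical training, that change lowers ownership while people continue to endorse touch on both hands. A combined score could make your pianists look unusually accepting of either hand just by diluting the difference. Plan the session as follows.

First, register the ownership statement as the primary outcome and give the touch statement a separate score. Agreement with the touch statement will not show that a pianist owns the left rubber hand.

Second, mark one position next to the brushed hand and use it for both models. If the left model sits farther away, where the hidden left hand is felt to be, it can feel owned too.

Third, recruit about 25 pianists, which gives 80% power at the rough adult planning value of dz = 0.6, and counterbalance the order.

Finally, run a paired test on ownership alone. If it is reliably lower with the left model, conclude that side matters for pianists.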